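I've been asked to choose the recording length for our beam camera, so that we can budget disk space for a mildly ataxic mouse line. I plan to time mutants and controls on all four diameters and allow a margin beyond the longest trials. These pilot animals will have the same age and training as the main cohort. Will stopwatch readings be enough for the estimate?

Practice changes speed, but the two cohorts get identical training, so that's covered.

What makes me pause is taking one final number from animals with a damaged ability. A replacement strategy can hold such a number steady and hide the damage. Here, poor walkers might crawl across as quickly as controls walk. Not every lab finds that, so anyone judging this line's coordination should check, scoring walk, crawl or fail across diameters before trusting times or slips.

To mislead me, though, it needs me to infer ability from duration, and duration itself is all I want. Eight seconds of crawling fits the same recording window as eight seconds of walking. My mutants may well crawl, and the estimate will be just as good.

I'll use the stopwatch, take the longest trials on each beam, add the margin and work out the storage.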